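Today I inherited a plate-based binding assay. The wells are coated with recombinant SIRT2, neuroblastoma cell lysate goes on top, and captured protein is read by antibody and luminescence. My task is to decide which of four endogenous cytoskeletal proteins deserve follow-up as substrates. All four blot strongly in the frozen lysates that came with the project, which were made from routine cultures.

A quick run could make me discard a real substrate as a nonbinder. Those cells had active sirtuins until harvest, so my candidates may be abundant but already deacylated and poorly recognized by SIRT2. Spiking the thawed tubes with inhibitor won't repair that. I'll grow fresh cultures, try 10 mM nicotinamide for 24 hours before lysis, and watch their health. Vehicle-treated lysate goes on the same plate, with every background-corrected signal scaled to its own input. That comparison will tell me whether pretreatment helps here, and any gains will be leads for direct deacylation assays.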